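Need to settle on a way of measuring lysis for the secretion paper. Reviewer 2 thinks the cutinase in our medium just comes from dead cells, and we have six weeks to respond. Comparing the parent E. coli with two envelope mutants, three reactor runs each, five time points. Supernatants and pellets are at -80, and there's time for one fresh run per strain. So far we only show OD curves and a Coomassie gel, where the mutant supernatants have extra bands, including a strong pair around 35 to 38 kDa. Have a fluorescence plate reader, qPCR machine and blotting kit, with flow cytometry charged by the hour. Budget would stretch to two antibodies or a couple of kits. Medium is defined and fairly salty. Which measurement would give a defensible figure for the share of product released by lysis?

I'd use a mass balance on a soluble cytoplasmic protein, measured by quantitative Western blot in matched supernatants and pellets. GroEL is a common choice with good commercial antibodies. Blotting works on your frozen samples and tolerates salt once they are diluted in SDS sample buffer and heated. Spend the second antibody on cutinase or its tag, unless you can already quantify it in both fractions.

For each sample, calculate the lysed fraction, L, as supernatant GroEL divided by total GroEL, per culture volume. Cutinase released by lysis is then roughly cell-associated cutinase multiplied by L/(1 − L). Divide that by the cutinase in the medium to get the share. For example, with 5% lysis and 60% of the product outside, lysis explains about 3.5% of the extracellular product. This assumes that lysed cells held as much cutinase as surviving ones, so state that and show the result with double the load.

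Put a dilution series of lysate on every blot to stay in the linear range, and report the three runs as your replicates. Start with the final time points. Also spike lysate into spent medium and hold it at reactor temperature, because marker loss would make you underestimate lysis.

Use the fresh runs to check the marker independently with glucose-6-phosphate dehydrogenase activity, following NADPH on the plate reader in unfrozen supernatant and lysate, with a spike recovery control. Compare fresh and frozen aliquots too, since any cells left in the stored supernatants may have burst on thawing. I'd skip DNA assays, as salt, nucleases and DNA sticking to debris complicate them. Propidium iodide cytometry misses disintegrated cells and can overstain envelope mutants.

Your 35 to 38 kDa pair is probably OmpA and OmpC/F, suggesting outer membrane vesicles or fragments. Spin a supernatant at about 150,000 g for two hours and see whether those bands pellet while cutinase stays soluble. Together with low GroEL release, that would support envelope leakage as the route. Any cutinase that pellets may be inside vesicles, which needn't mean lysis, so use whole, unfiltered supernatant in SDS for the mass balance to count it too.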